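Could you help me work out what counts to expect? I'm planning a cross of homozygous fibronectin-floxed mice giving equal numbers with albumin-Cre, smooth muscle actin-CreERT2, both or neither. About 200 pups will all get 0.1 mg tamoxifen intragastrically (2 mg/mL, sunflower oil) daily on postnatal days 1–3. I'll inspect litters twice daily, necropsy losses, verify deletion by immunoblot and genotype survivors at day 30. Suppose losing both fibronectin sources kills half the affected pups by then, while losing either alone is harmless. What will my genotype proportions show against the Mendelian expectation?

Albumin-Cre removes hepatocyte-derived plasma fibronectin without induction, while the CreERT2 removes smooth muscle fibronectin only after tamoxifen. The double deficiency therefore arises after birth, and your four groups should start at about 50 pups each.

Dosing newborns can cost a few pups, but 0.1 mg in 50 μL is a usual neonatal dose and every genotype receives it. Those losses would lower the total without appreciably shifting the proportions.

At day 30, expect about 50 with neither Cre, 50 with albumin-Cre alone, 50 with CreERT2 alone and 25 with both. Among 175 survivors, that is 28.6% for each unaffected group and 14.3% for the doubles, a 2:2:2:1 ratio. The Mendelian expectation is 25%, or about 44 per group.

Those counts give a chi-square of about 10.7 on three degrees of freedom (p roughly 0.01). Sampling will move the double count by roughly five either way, so a significant deficit is likely, though not guaranteed. You should see about half as many double-Cre survivors as in any other group.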